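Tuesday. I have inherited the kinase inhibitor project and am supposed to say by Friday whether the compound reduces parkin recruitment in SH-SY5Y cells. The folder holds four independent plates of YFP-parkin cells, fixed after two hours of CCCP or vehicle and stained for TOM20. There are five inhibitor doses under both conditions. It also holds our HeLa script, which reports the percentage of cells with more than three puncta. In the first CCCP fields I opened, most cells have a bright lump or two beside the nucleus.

Above all, I need to replace that score, before I look at any inhibitor wells. For each cell I'll take mean punctum fluorescence over mean fluorescence in the remaining cytoplasm, plus summed punctum area. The HeLa cutoff would call these responders negative. Plain counts won't rescue me either: they may register CCCP, but a half-emptied lump is still one lump.

So I'll confirm the morphology across the controls and make sure the size filter keeps big clusters. Cells without puncta get zero area and no ratio, and I'll report their frequency.

Next I'll compare control separation using (median₁ − median₂)/√(MAD₁² + MAD₂²), with MAD being 1.4826 times the median absolute deviation across wells. Support for these readouts is narrow, so I want to see a lower CCCP dose land between the controls. I also need a time course, as these cells may be slower and the inhibitor may only delay recruitment.

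Friday's report will show all three measures by dose and plate. Before claiming reduced recruitment at two hours, I'll check for cell loss and altered TOM20 clustering.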